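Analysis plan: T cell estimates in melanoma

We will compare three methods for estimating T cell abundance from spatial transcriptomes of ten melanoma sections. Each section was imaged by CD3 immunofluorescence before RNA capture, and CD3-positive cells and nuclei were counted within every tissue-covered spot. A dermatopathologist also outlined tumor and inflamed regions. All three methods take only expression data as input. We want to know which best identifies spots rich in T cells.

The reference must support negative labels as well as positive ones. That becomes a problem when hand-drawn outlines are the only reference, because an annotator can skip an entire infiltrate and a method that detects it is then charged with false positives. Such labels need blinded regrading before use. Here, every spot has its own CD3 count, obtained independently of the predictions. A negative spot was measured and found to be low, so we will score the methods directly, without a second reader.

1. After routine checks of staining and image alignment, we will calculate the fraction of cells that are CD3-positive in each spot.
2. We will fix the fraction that counts as rich in T cells before viewing any predictions, and label all spots accordingly.
3. We will calculate AUROC and average precision for each method in each section containing both classes.
4. We will report paired differences between methods, with uncertainty assessed across patients because neighboring spots are correlated.

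The drawn regions will serve only to orient readers in the figures.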